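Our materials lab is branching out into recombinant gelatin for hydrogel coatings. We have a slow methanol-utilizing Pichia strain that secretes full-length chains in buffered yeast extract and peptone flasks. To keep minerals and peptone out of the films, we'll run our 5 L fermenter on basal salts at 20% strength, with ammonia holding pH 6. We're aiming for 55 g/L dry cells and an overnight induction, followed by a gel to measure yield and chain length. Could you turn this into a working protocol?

Your medium needs one more ingredient, which is ammonium chloride at about 5 g/L, present from the beginning.

In your flasks, peptone and yeast extract provide plenty of nitrogen. In basal salts, the reserve is whatever ammonia it takes to neutralize the phosphoric acid. At 20% strength that is about 70 mM, or the nitrogen in 12 g/L of dry cells. The base pump follows acidity and may not keep the reserve up. Under these conditions, proteolysis can break out quickly enough to leave you no gelatin by morning.

1. For each liter, mix 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH. Use the customary glycerol and trace salts.

2. Dissolve 5 to 6 g of ammonium chloride per liter, which contributes about 100 mM more ammonium. Then titrate to pH 6 with ammonia and inoculate.

3. Once the glycerol feed starts, assay ammonium and freeze cleared broth every few hours, including overnight. If the readings point toward exhaustion, add more ammonium chloride before they get there.

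4. Run the whole series on reducing gels. A band that builds and then disappears means the chains were made and digested, whereas a lone empty harvest lane would look like failed expression.

5. Harvest when full-length gelatin is most abundant. If it breaks down while ammonium is plentiful, induce for less time and at a lower density.

6. Diafilter before casting films. The supplement raises initial conductivity by around 12 mS/cm, but you can wash salt out, and you cannot repair cut chains.

This dose comes from practical experience with a narrow group of proteins, without controlled confirmation, and some clipping may remain. Your first time course will show how well it suits gelatin. Denser or longer runs may need more nitrogen, along with more phosphate, potassium and magnesium.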